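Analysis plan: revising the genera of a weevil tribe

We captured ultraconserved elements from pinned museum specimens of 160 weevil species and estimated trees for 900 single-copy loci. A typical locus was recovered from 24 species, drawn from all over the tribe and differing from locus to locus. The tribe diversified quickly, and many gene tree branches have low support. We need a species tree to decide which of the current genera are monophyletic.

Data like these arise when DNA degrades in storage, so that each specimen yields its own small subset of targets. Here about 85% of species are absent per locus. We will confirm that the gaps are scattered by plotting recovery against taxonomy.

Hybrid weighted ASTRAL would be our choice with 20–60% randomly missing, where discounting unreliable quartets improves accuracy. At about 80% it can fall behind unweighted ASTRAL-III, even with noisy gene trees. We will therefore proceed as follows.

1. We will run Asteroid, unweighted ASTER and ASTRAL-III on the original gene trees, taking Asteroid, usually the most accurate, as primary.
2. If filtering pushes absences above 90%, where ASTRAL-III can become unreliable, we will add Asteroid's splits to its search.
3. We will flag conflicting clades and base no taxonomic changes on them.

Should loci prove confined to clades, we will prefer support-weighted ASTRID, although it is untested for that pattern at our sparsity. Evidence for the 80% threshold is thin, so we will check borderline choices by simulating genes with our own gaps.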